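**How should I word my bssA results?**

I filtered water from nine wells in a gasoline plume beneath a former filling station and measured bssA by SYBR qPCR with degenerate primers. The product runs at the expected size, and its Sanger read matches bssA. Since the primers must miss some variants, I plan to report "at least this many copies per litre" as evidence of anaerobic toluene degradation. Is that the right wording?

**Best answer**

Drop "at least", because your counts may be inflated. Degenerate primers can amplify unrelated genes, and SYBR counts them all. Similar lengths share one band, while many individually rare sequences disappear beneath a readable Sanger trace.

1. Assay uncontaminated wells at the site. Values near theirs do not show enrichment.
2. Deep-sequence products from high, low and clean wells, with adapters on every primer and the qPCR proportions unchanged.
3. Merge and quality-filter reads, cluster at about 97% identity, and search a general nucleotide database.
4. Start by requiring 70% identity and coverage against known bssA. Read the annotations, then check candidates in a tree with verified references and pyruvate formate lyase as outgroup.
5. For each well, calculate f = target reads / total filtered reads, with and without unresolved reads counted as target.

Multiply counts by f as a sensitivity check only. If f is low or the excess over background disappears, redesign the primers around confirmed local sequences.

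Meanwhile, write "apparent copies, possibly inflated by non-specific amplification". Genes show only potential, so measure benzylsuccinates too.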